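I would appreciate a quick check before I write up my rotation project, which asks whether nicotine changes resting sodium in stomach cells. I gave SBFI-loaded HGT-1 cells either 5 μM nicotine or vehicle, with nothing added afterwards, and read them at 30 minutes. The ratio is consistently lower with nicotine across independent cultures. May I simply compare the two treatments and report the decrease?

Yes, go ahead. Nicotine causes trouble when it is used as a TRPM5 blocker against an agonist such as caffeine, because a lowered baseline can masquerade as inhibition. That question calls for knockdown. You added no agonist, and the baseline change is exactly what you set out to measure.

Average the replicate wells, calculate R(nicotine)/R(vehicle) − 1 for each culture, and report the mean with its confidence interval. Describe it as a fall in the resting SBFI ratio, without assigning it to a channel or treating the percentage as a concentration change.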